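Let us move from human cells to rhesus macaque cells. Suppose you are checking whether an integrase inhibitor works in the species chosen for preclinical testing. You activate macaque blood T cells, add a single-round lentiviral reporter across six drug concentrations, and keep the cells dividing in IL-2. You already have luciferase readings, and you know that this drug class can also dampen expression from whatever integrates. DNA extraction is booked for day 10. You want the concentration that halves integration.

Move that extraction forward. In human T cells, reporter-expressing cells appear to be outgrown while silent proviruses persist. Your controls would lose copies, so a silencing drug could look useless by day 10. Harvest around day 3 and run nested Alu-LTR qPCR, validated for macaque DNA, which excludes unintegrated forms. Normalize to a single-copy gene and fit treated over vehicle values. The outgrowth is inferred from few human donors, so test it here. Measure again around day 7 and divide by day 3 at each dose. If that ratio climbs with dose, late counts understate inhibition.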